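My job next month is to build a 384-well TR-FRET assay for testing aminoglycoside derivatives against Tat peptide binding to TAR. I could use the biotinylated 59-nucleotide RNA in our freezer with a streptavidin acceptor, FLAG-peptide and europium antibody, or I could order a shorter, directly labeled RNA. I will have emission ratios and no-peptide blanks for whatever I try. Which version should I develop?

Signal over blank cannot settle this. The freezer RNA has two strikes against it: full-length TAR stays bright without its binding bulge, and streptavidin on the RNA gives bulge-independent signal even alongside FLAG-peptide.

I'll keep the peptide and europium anti-FLAG and order the stabilized 31-nucleotide 5′-Cy5 hairpin, accepting a dimmer signal that inhibitors can suppress. Before adjusting concentrations, I need to see identically labeled binding-site mutants of each partner fall well toward background, excess unlabeled wild type compete, and unlabeled mutants fail to compete. I'll develop only a version that does all three.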